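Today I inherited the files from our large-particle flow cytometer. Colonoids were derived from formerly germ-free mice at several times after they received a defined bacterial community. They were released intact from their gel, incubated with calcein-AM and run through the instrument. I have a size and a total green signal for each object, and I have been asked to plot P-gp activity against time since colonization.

Before plotting, I need to think about what makes an object green. The dye has to be cleaved first, and arriving bacteria can drive carboxylesterases up steeply along with P-gp. An upward curve could therefore accompany rising, falling or unchanged efflux. If these spheres are apical-in, they also carry their exported substrate through the laser with them. Adjusting for size solves neither problem, so I will label the axis "calcein fluorescence" and explain that it mixes cleavage with transport.

I cannot assume induction occurred, since the evidence is sparse and passaging may erase it. I will check expression and initial lysate hydrolysis per unit protein at every time point.

For the activity curve, I need a probe that skips activation. I will stain for P-gp and ezrin to establish orientation, then take confocal sections after loading rhodamine 123, with and without tariquidar. My readout for each mouse will be the inhibitor-sensitive part of the lumen-to-epithelium signal ratio. If we need actual transport rates, I will move to bidirectional assays on inserts.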